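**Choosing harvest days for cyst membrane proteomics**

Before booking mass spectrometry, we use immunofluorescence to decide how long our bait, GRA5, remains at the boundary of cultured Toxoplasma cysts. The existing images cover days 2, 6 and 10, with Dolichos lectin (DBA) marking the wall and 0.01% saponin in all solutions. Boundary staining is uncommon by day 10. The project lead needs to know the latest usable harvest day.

Choose the day from coverslips given one short saponin pulse and then stained without detergent. Continuous saponin, even at 0.01%, can remove GRA5 from mature cysts, so the existing images could make you reject a good harvest.

1. Fix three coverslips per age in 4% paraformaldehyde for 10 minutes, then quench with 0.1 M glycine. Each age needs a set because detergent sensitivity changes with maturation.
2. Give the first 0.01% saponin for 10 minutes, wash, and keep every subsequent solution detergent-free. This retains boundary GRA5.
3. Block the second in 0.01% saponin and the third in 0.2% Triton X-100 for 30 minutes at room temperature, keeping each detergent throughout. Pulsed walls lack DBA staining on days 1 to 3. Continuous saponin reveals them from day 2, and Triton, the extraction control, from day 1.
4. Select cysts by transmitted light and a bradyzoite marker, since DBA would miss young pulsed ones.
5. Calculate the fraction with boundary GRA5 per age and treatment. Take the latest day when the pulsed fraction stays high, because loss confined to the companions suggests extraction.
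6. Pilot any replacement bait at both age extremes, since proteins differ in tolerance.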